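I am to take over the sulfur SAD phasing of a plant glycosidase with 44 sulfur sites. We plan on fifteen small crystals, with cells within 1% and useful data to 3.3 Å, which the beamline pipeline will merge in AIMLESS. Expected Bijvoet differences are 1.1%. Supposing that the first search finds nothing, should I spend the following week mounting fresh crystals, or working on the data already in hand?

What strikes me is that the effect is about a hundredth of the measurements it comes from, and those measurements all pass through a fitted correction. Whatever that correction gets systematically wrong can survive any amount of averaging. A blank result would therefore be ambiguous between having no signal and having covered it up.

For me, the correction is the scaling of fifteen crystals, and the effect is the gap between Friedel mates. The pipeline could understate that gap's reliability badly. I would blame the crystals, mount more, and feed them into the same trouble.

So the existing data get the week. Identical sweeps can yield almost no sites after AIMLESS and most of them after phenix.scale_and_merge. Leftover scaling error is probably why, though this is known from just one protein. I will give Phenix every unmerged set, consistently indexed and with mates apart, for its local scaling and anomalous weighting. Sets with no anomalous correlation of their own stay in. Then I will run up to 10,000 SHELXD trials, cutting the data where d″/σ falls to about 1.3. Only if that fails will I collect again, using long, low-dose sweeps to push multiplicity towards 250–400 and overall I/σ past about 125.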